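You might think that a protein found in the Golgi after overnight bafilomycin was never bound for lysosomes. But the drug, given to stop lysosomal digestion, inhibits a pump that also acidifies the Golgi. It probably strands the protein there, so you underestimate delivery.

Now take honey. You add catalase to destroy peroxide, and credit peroxide with whatever antibacterial activity disappears. Yet catalase also weakens methylglyoxal, another antibacterial ingredient, by an unknown route. In both cases, one reagent moves two things that feed one measurement.

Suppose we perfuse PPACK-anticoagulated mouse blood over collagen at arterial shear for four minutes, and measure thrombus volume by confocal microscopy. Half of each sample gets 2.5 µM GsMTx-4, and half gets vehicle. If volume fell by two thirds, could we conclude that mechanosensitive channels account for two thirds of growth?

Again we are giving one name to everything a reagent removes, and any second process it weakens gets counted under that name. Our catalase is GsMTx-4, and our methylglyoxal is the ATP-gated channel P2X1, which supports thrombus growth in whole blood. In human platelets, this dose cuts its calcium responses by about 40%. So suspect that two thirds is too high.

Check both drugs you will need on washed mouse platelets with apyrase: does GsMTx-4 reduce the response to α,β-methylene ATP, and does 1 µM NF449, a P2X1 antagonist, abolish it? With full block confirmed, compare NF449 plus GsMTx-4 against NF449 alone, and report that loss as the P2X1-independent, GsMTx-4-sensitive component.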